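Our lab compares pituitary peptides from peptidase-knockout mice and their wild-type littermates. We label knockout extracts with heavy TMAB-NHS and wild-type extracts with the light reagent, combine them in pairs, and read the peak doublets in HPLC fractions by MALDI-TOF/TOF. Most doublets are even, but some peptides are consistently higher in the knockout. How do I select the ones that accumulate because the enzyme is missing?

Uneven doublets arise from biology or from unequal losses during labeling. Each TMAB preparation may carry impurities that iodinate Tyr and His and cyanylate Cys, so loss from the light channel can resemble accumulation in every knockout.

Look for iodination (+125.897 or +251.793 Da) and cyanylation (+24.995 Da) across all fractions. Whatever you find, set aside every peptide containing these residues, including its unmodified doublet, since that is the signal depleted. Choose candidates from the remainder. Your batches may be unaffected, which you can test by labeling one extract with both reagents.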